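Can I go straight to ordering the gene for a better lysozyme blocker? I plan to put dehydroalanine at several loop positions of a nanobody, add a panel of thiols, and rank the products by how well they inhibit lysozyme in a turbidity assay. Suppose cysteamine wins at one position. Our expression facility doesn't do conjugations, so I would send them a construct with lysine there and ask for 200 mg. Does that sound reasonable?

Best answer: Order a small batch first, because your screen will have measured the adduct, and lysine may behave differently despite the resemblance.

In the single-domain antibody DesAb-Aβ(3–9), cysteamine added to dehydroalanine at position 138 strengthens inhibition of Aβ42 aggregation in vitro. Encoded lysine does not reproduce that gain, even when the mutant goes through the same reactions. Whether a lysozyme blocker behaves that way is unsettled, so start with a direct comparison of four samples:

1. The parent nanobody sets the baseline.
2. Fresh cysteamine adduct, confirmed by LC-MS, shows the gain you need to keep.
3. The untreated lysine mutant represents what the facility would deliver.
4. A portion of that mutant taken through the full chemistry reveals any effect of the treatment itself.

Run them together in your turbidity assay at several matched concentrations. The deciding comparison is between samples 2 and 3. Place the 200 mg order only if the untreated mutant matches the adduct. Otherwise, have the facility express the cysteine precursor, and do the modification yourself.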